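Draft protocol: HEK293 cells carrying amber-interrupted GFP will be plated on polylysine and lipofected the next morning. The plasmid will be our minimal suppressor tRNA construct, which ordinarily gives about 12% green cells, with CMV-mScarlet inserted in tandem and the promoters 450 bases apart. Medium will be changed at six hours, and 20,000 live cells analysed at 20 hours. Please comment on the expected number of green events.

Comments: Any forecast from the old construct assumes that a gene behaves the same once a second transcription unit joins its plasmid. That can fail even across polymerases. The reason is unsettled, although altered nuclear localization has been suggested.

Here the newcomer is CMV-mScarlet, and the tRNA stands to lose, so 2,400 green events is too hopeful. A strong Pol II cassette can bring the positive fraction under 2%, or fewer than 400 events. Red cell counts and green intensity may both look ordinary, and a convergent layout is unlikely to help. I suggest these changes.

1. Plan provisionally on a tenfold drop, to about 240 events, treating this as a margin.
2. Prepare the minimal construct with mScarlet on a separate plasmid as the preferred alternative.
3. Pilot that mixture against the minimal and combined constructs at equal copy numbers, balancing mass with promoterless filler.
4. Include marker alone for background, and a combined construct with inactive CMV to control for size.
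5. Read at 12 and 20 hours, and size the main run from the green percentage of all live cells at the later time.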